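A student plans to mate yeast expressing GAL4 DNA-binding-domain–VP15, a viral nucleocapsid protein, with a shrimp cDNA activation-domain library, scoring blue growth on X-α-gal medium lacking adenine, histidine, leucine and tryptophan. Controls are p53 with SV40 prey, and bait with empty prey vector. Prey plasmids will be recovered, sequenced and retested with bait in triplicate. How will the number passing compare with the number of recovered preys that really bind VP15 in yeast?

I need to work out what a prey must do to pass. It has to turn on the reporters in a cell containing the bait plasmid, and then do so again after recovery. Binding VP15 is one way, but a prey that binds the GAL4 DNA-binding domain, or reaches the reporter promoters by itself, also brings an activation domain to the right place.

Do the controls separate these cases? The p53 and SV40 pair shows that the system works, and bait with empty prey vector shows that VP15 does not activate alone. Retesting removes yeast mutations and passenger plasmids. However, no recovered prey is ever tested without VP15, so a bait-independent activator will pass all three replicates.

I would not expect any particular prey to behave this way, and requiring adenine, histidine and blue colour together removes much weak background. But the reporters all rely on GAL4 recognition sites, and the screen selects rare activators from perhaps millions of clones. As a rough illustration, one such clone per hundred thousand would give ten hits per million screened, which could easily rival the real partners. Sequencing might flag suspicious proteins, but it cannot establish their dependence on the bait.

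VP15 adds a further concern because it is very basic and binds nucleic acids, so some preys might be recruited through DNA or RNA. That is harder to size, and I would treat it as secondary to the missing control.

I therefore expect the number passing to exceed the number of real VP15 binders among the recovered preys, by a margin this design cannot reveal. The student should retest each prey alongside empty DNA-binding-domain vector and an unrelated bait such as lamin, keeping only those positive with VP15 alone. A nuclease-treated pull-down can then check whether the survivors bind directly.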